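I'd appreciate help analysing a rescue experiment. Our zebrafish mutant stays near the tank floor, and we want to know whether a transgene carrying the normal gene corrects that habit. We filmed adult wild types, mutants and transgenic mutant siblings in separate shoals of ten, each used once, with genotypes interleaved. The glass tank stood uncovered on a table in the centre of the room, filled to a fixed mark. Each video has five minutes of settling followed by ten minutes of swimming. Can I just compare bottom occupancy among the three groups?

Yes, that comparison answers your question. Apparently normal depth can mislead when fish are filmed inside a sheltering chamber, because a mutant that overreacts to exposure may stop bottom-dwelling there. Your tank was uncovered in the centre of the room, so all three groups faced that exposure. You can analyse the videos you have.

1. Code the files so that the scorer cannot tell the genotypes. Before scoring, decide how close to wild type the transgenic fish must be for you to call the correction complete.

2. Discard the settling period and divide the water column into equal thirds. At regular intervals, such as every ten seconds, count the fish in each third.

3. Average the proportions over each video. Every shoal contributes one value per zone, because fish swimming together and successive frames are not independent. Keep bottom occupancy as the primary outcome, and show the other two zones alongside it.

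4. Plot the shoal values and fit a model with group as the predictor, adding recording day if sessions spanned several days. Check the residuals, since proportions close to zero or one may call for a transformation or a permutation test.

5. Estimate mutant minus wild type, with its confidence interval, to confirm that the defect is present in this batch.

6. Estimate transgenic mutant minus mutant. An interval lying wholly below zero shows that the transgene reduces bottom-dwelling.

7. Estimate transgenic mutant minus wild type. Claim complete correction only if this interval falls within the margin you chose at the start. A non-significant difference alone does not establish equivalence.

Report the three contrasts, the number of shoals, the lighting and the tank's position. If the mutants stay low while their transgenic siblings match the wild types, conclude that the transgene rescues bottom-dwelling under those conditions.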